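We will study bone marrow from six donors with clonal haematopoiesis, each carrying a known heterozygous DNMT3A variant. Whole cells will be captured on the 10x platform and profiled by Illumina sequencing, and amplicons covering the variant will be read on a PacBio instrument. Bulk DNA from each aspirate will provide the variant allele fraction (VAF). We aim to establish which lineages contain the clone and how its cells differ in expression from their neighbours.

Each genotype in this design comes from a few captured transcripts, tagged with a cell barcode and UMI, amplified, and linked to an expression profile. In nanopore data from cortical nuclei with MTOR variants, barcode matching and consensus calling can yield several times the mutants that bulk DNA predicts. Whether this extends to whole cells, DNMT3A or PacBio is unknown, so every donor's calls will be checked.

**Sequencing.** Amplicons spanning the barcode, UMI and variant will be made from unfragmented cDNA. The same pool will receive about 50,000 Illumina read pairs per cell.

**Calling.** A permissive set will require a matching barcode. A strict set will additionally require each UMI to occur in the Illumina data for DNMT3A. The two will be genotyped separately.

**Primary check.** For each donor and set, we will compare the mutant fraction among genotyped cells with

2 × VAF × mean(1 − 0.5^n),

where n is each genotyped cell's UMI count at the site. This assumes equal expression of the alleles. As sampling and uneven capture can shift the value, we will act on severalfold departures.

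**Decisions.**

- Where both sets agree with the prediction, analysis will proceed.
- Where the permissive set alone is high, expression effects must be confirmed in the strict set.
- Where the strict set is high, we will repeat the VAF measurement and process verified variant-free marrow.
- Where calls fall short, cells showing only the reference allele will be classed as uncertain.

Read and UMI support thresholds will be raised whenever calls far exceed the prediction or appear in verified negative cells.

**Biological analysis.** Carrier lineages will be identified from strict calls, with sparsely genotyped lineages reported as unresolved. Permissive calls will then be used to compare expression within each carrier lineage only.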